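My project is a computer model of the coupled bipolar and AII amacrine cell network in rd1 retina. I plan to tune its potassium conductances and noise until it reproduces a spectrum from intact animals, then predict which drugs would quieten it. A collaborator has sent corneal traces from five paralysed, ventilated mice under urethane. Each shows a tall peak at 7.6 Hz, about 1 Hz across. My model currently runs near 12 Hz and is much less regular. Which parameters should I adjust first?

Leave the parameters alone for now, because the target is probably the problem. A slow, narrow peak is what urethane produces in rd1. Fitting it would build an anaesthetic effect into your conductances and every drug prediction that follows.

Ask for recordings under intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), without benzodiazepines. NMDA blockade leaves the isolated retina's rhythm unchanged, which favours ketamine. Paralysis and ventilation do not cause the slowing, but rd1 mice can simply breathe spontaneously for this measurement. Expect a peak at 10-15 Hz, about 5 Hz wide, which your model may already approach.

Process real and simulated traces identically. Filter five-second epochs at 1-45 Hz, remove artefacts, average the spectra and fit log power with an aperiodic background plus Gaussians. Match both the mean and the full width at half maximum, which is 2.355 standard deviations.

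Keep the urethane traces out of the fit. In vivo evidence is sparse and does not cover awake mice, so test your predictions across the whole 10-15 Hz range.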